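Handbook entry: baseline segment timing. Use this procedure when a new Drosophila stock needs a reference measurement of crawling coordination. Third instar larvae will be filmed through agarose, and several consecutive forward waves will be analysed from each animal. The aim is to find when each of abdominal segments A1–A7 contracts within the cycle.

The waves wanted here are forward ones, which third instars readily make in runs. Had they been backward, you would tie a filament of dental floss around the thorax, because free larvae seldom give more than one or two of those together. Forward crawling needs no such help.

1. Put an untied larva on 0.8% agarose and invert the dish, so that the denticle bands can be seen from above.
2. Wait 30 s to let it settle after handling.
3. Film for 1–2 min at 30 frames per second, which resolves the delays between segments.
4. Choose uninterrupted forward runs and track bands A1–A8. The seven gaps between them report contraction in A1–A7.
5. Calculate each segment's multitaper coherence with A7 and read the phase at the dominant frequency, so that all segments share one reference.
6. Express phase as a fraction of a cycle, which allows comparison between fast and slow animals. Multiply by the period if you need seconds.

Build the stock's baseline from spontaneous crawling in untied larvae.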